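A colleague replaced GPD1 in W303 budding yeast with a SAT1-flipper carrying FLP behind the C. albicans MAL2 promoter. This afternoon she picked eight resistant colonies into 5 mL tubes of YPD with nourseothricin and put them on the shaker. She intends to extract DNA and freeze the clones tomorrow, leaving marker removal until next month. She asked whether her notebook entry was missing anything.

The MAL2-driven flipper is still integrated, and S. cerevisiae carrying it grows poorly in nourseothricin broth despite growing on selective agar. Thin cultures tomorrow would therefore be no reason to discard her clones. She should return to the original colonies and streak them on YPD plates with 10 or 75 µg/mL nourseothricin, at a dose that stops untransformed W303. She can then patch single colonies on the same medium and scrape cells for DNA and freezing. Merely leaving out the drug risks accumulating marker-free cells, because this promoter leaks even on glucose.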